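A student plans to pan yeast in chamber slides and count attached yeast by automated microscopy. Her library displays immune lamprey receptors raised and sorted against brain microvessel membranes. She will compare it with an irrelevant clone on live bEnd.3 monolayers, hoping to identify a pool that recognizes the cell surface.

**What could her comparison miss?** Such pools can initially be retained about three times better by decellularized matrix than by cells. Outnumbering the control shows only that something in the chamber binds them.

**What should she measure?** Each round, she should count the fraction of applied yeast retained on matrix and on cells.

**How should she select?** Although its edge over cell panning alone remains unproven, she should subtract. Every round, starting with the first, she should incubate the yeast on decellularized bEnd.3 matrix and immediately pass the unbound ones to live cells.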